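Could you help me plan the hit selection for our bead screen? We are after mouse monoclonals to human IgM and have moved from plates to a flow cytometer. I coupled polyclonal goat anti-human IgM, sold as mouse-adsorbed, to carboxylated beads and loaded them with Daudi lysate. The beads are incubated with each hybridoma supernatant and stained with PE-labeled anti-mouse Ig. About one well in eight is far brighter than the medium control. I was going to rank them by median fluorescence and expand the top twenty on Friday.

A ranking made now could fill your top twenty with clones that merely secrete IgM. The goat antibody on your beads may bind mouse μ chains as well as human ones, probably because the adsorbent was largely IgG. Your PE reagent would stain that mouse IgM just as it stains a true binder, while the medium control stayed dark. Support for this comes from limited ELISA experience, but your beads carry the same layers, so begin by checking them.

1. Prepare loaded beads, capture beads without lysate, and blocked beads without capture antibody. Test each with nonspecific mouse IgM and IgG at the levels found in your supernatants. If IgM stains unloaded capture beads but spares the bare ones, the goat antibody is catching it. Recheck whenever the lot changes.
2. Make the essential change, which is a second stain that cannot see IgM. Use fluorescent protein G on new beads bearing cross-adsorbed F(ab')2 anti-human IgM. Your existing beads would all glow, because protein G binds intact goat IgG. PE-labeled Fcγ-specific anti-mouse antibody is an alternative, subject to the same controls.
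3. Accept the new stain only when nonspecific IgM sits at baseline and an established mouse IgG against human IgM remains bright.
4. Read every supernatant with both stains. The broad anti-mouse reagent is more sensitive across subclasses, so it still earns its place.
5. Isotype the hits and rerun them on unloaded beads. Expand those that are bright with both stains and depend on lysate. Keep lysate-dependent IgG clones that protein G missed as well.
6. Assess any IgM clones you want on beads coupled directly to purified human IgM, since capture beads cannot tell you whether they are specific.
7. Verify the finalists on purified antigen, Daudi cells and an IgM-negative line such as Jurkat, to exclude antibodies against co-captured proteins.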